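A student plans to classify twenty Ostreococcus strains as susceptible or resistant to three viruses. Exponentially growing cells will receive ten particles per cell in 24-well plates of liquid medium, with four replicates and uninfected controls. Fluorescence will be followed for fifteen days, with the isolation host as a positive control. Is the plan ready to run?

Too little virus is the usual concern, but ten particles per cell is a normal, generous dose for this assay.

The weakness is that every observation comes from the same kind of test. Replicates share whatever their method fails to detect, and an easy positive control says little about harder cases. Here, four healthy wells and a collapsed isolation host could lend confidence to a false label of "resistant".

The plan needs a second arm, because lysis of Ostreococcus depends on assay format, for reasons still unresolved. On less susceptible hosts, liquid can miss around half of the pairs that clear in soft agarose, although that estimate rests on few strains. The student should embed cells from the same starters in 0.15% agarose, apply duplicate 3 µl spots of the same lysates, and read them after seven days under matching light and temperature. The wells must stay, since an occasional pair lyses only there. Results are reported by format, with double negatives described as "no detected lysis".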